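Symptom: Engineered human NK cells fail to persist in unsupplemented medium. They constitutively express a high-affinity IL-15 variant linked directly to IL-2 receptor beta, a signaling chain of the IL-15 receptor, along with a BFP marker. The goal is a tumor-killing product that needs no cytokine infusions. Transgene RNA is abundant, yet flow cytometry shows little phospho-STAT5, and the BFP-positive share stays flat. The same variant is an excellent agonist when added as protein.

Soluble potency describes how well a ligand activates receptors already waiting on a cell. It does not measure how long a receptor lasts with that ligand permanently attached. An excellent agonist can thus make a nearly silent fusion, while an attenuated one provides lasting support. Premature internalization and degradation is a possible, untested cause. The evidence is slim and comes from mouse IL-2 fusions, so check it in NK cells as follows.

1. Above all, extend the panel toward lower affinity. Include selective variants that look too feeble in solution, and retain the current ligand for comparison. No best affinity is known.
2. Model the distance between the joined termini, and test each ligand with linkers of several lengths and compositions. A linker that suits one ligand may silence another.
3. Culture without cytokine beside starved and IL-15-fed controls. Stain phospho-STAT5 as soon as expression appears, checking from about 15–18 hours after transduction, and again near day three.
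4. Examine BFP-negative cells sharing each well, because attached IL-15 may still stimulate their native receptors.
5. Calculate the day-five BFP-positive fraction divided by the day-one fraction of withdrawal. Advance the pairs that enrich most and also maintain Bcl-2 and dilute a proliferation dye. Never advance one on a single phospho-STAT5 result.
6. Classify failures before considering tighter binding. SOCS2 and CISH induction after a transient peak favors feedback. A flat start with neither gene induced, despite transgene RNA, favors a block upstream. Investigate by comparing surface with total fusion protein, which BFP does not report.
7. Verify that the selected cells respond to native IL-2, IL-15 and other common gamma-chain cytokines. Confine expression to NK cells, since self-support could make contaminating autoreactive T cells more harmful.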